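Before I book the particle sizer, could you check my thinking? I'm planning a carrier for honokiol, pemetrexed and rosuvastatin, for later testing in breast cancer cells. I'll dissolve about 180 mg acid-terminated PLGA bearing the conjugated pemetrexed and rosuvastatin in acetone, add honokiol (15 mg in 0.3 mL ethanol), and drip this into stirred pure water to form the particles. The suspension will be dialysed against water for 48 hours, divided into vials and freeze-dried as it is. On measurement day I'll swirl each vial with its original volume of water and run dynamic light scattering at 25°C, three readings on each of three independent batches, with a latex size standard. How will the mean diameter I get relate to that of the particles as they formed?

If I imagine getting the wrong diameter despite a correct latex reading and three agreeing batches, I look for something every batch experienced before measurement. Freeze-drying stands out. Growing ice crowds the particles together, and drying removes the water between them. There is no sugar matrix or surfactant to keep them apart. Their carboxylate charge stabilises them in dilute suspension, but offers little protection once they are pressed into contact, and swirling rarely separates them again.

Only a little aggregation would matter, because light scattering strongly weights large objects, and here I expect a lot. Dialysis could also alter size through loss of solvent and honokiol, but that should be modest by comparison, with little PLGA erosion in 48 hours.

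I therefore expect a mean diameter well above the original, plausibly severalfold or into the micron range, with high polydispersity and perhaps sediment that escapes measurement. It will describe the reconstituted aggregates. I would measure aliquots just after formation and after dialysis, then add roughly 5 to 10% w/v trehalose or sucrose before freezing. I would accept the dried product only if its diameter returns to within about 20 to 30% of the pre-freezing value, with similar polydispersity.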